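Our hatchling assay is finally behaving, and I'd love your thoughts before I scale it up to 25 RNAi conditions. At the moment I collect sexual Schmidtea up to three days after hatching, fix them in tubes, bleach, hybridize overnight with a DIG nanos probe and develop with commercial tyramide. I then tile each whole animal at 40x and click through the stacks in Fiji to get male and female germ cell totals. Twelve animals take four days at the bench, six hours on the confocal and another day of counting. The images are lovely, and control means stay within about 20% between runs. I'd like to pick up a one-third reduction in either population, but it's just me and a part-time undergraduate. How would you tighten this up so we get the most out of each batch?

Before scaling, I'd add piwi-1 in a second channel. Around hatching, over half the ventral nanos-positive cells near the brain lack it and are probably somatic. That background looks reproducible while hiding hits: if it's unaffected, a one-third female loss reads as about 13%. Male counts don't have this problem. Count cells with both signals around one nucleus in single sections, since neoblasts also express piwi-1. Don't substitute klf4l, which misses nearly half the female germ cells. Pilot this in controls and a strong germline knockdown, checking that neoblasts and male germ cells show clear piwi-1.

Then I'd make these changes:

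- Narrow collection to a 24-hour window, record body area, and bank fixed animals in methanol at −20 °C.
- Stain in mesh baskets in 24-well plates, running five conditions plus negative and positive controls per batch. Compare within batches, since 20% drift is close to your effect size.
- Try 20x with roughly 2 µm steps, covering the ovary region and one testis flank, and check that double-positive counts match 40x. Your current approach would cost 150 confocal hours before controls.
- Automate counting with Cellpose or Fiji, validate against ten hand-counted animals, and have your undergraduate check the results blind.
- Keep 12 animals per condition, drawn from several capsules and parents. That gives about 85% power for a single comparison if the between-animal CV is 25%. At 35%, use about 20. Retest hits independently.

You can test the one-flank shortcut on your existing stacks today. If it tracks totals poorly, keep both sides.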